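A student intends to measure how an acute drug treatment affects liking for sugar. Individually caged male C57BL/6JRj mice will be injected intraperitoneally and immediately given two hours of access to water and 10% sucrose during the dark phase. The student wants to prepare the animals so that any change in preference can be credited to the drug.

**1. Most people would start with a week of handling and practice restraint. Is that sufficient?**

No. Mice prepared that way still drink more water after an unfamiliar injection, even of saline, probably because it is stressful. Sucrose intake hardly moves, so preference declines without any drug.

**2. What should the student do, and when are the mice ready?**

After three or four stable uninjected sessions, the student should inject vehicle just before a session every day until drug testing, allowing about a fortnight. Other spacings have not been shown to be worse, but this one works. Readiness depends on water drunk on injection days, with three successive values in the uninjected range as a guide. Normal rest days say nothing about it.

**3. Suppose the drug group and a same-day vehicle group both drink their usual sucrose but much more water. What follows?**

Both preferences will be lower, yet this does not demonstrate reduced reward. Because the vehicle group changed too, the student should extend the vehicle injections and retest.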